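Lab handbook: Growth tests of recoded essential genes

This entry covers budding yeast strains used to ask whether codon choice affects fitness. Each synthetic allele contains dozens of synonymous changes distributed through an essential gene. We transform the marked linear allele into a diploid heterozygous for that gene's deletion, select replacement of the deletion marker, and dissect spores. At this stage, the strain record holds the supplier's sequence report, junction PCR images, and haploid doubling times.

Sequence the whole recoded gene from the final haploid before accepting its doubling time. The diploid's native copy can restore original codons during integration, even when markers and junctions are correct.

1. Amplify genomic DNA from haploids of several independent transformants, because each integration may retain different changes. The loss rate is unknown, so check every strain you use.
2. Read every altered codon, especially near fragment ends and far from the marker. Mixed peaks suggest an additional native copy.
3. Confirm four viable spores and 2:2 marker segregation. If marked spores die, sequence the diploid's integrated allele, since complete recoding may be lethal.
4. Record only the changes present. Reverted codons are untested, and their loss does not prove them important.
5. If reversion persists, introduce the allele with its native promoter on a centromeric plasmid, which avoids integration. Sporulate, recover haploids with deletion and plasmid, and sequence again.
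6. Compare these with the native gene on the same vector, because plasmid copy number varies and can affect growth.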